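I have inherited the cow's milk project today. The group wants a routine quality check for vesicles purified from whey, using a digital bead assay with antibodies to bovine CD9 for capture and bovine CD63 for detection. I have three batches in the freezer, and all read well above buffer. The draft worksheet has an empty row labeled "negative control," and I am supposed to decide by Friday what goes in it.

Ordinarily I would add Tween-20 and call the vesicles gone, but that assumes my beads care whether a vesicle is whole. They only need CD9 and CD63 on the same object. If detergent tears one vesicle into several patches with both proteins, I get extra counts. That is the likely reason 15% Tween-20 can push such readings toward three times their starting value.

So I need to separate the markers, and a short burst of sonication won't reliably do that either. I'll pencil in 20 minutes, kept cold, with no detergent added.

That duration rests on limited evidence and may not transfer to milk or our sonicator. I'll split one batch five ways and try 0, 5, 10, 20 and 30 minutes, then assay the same input from each with a blank. Using average enzymes per bead, I'll plot (treated − blank)/(untreated − blank). The first time point on a plateau near zero goes on the worksheet.

Could I simply be destroying the epitopes? Separate CD9 and CD63 assays should tell me.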